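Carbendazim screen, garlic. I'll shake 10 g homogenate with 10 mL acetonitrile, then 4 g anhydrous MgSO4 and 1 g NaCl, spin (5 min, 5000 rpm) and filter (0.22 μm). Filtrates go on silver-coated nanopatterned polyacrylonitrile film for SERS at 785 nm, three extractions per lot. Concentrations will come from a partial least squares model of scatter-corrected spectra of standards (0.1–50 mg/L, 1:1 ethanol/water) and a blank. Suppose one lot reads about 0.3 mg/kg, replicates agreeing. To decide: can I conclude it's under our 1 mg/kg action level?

I'll start with garlic at the action level. Ten grams contains 10 μg of carbendazim, which gives about 1 mg/L in 10 mL of acetonitrile. Some could remain in the solids, aqueous layer or filter, but carbendazim is mostly neutral at garlic's pH and salting out should recover most of it. Recovery would have to fall to 30% to explain this reading, which seems unlikely.

Next I ask what travels with it. Homogenising garlic lets alliinase make allicin, which goes on to form diallyl polysulfides and related compounds. These enter acetonitrile readily, and neither spinning nor filtering removes them. At roughly grams per kilogram of garlic, they could outnumber carbendazim by a thousand to one or more.

That mixture then meets the silver, where only molecules on or very near the surface give a strong signal. Sulfur compounds bind silver strongly and can convert its surface to thiolates or sulfide. I would expect them to occupy many of the enhancing sites, leaving much of the carbendazim present but unseen. A little over threefold suppression would turn 1 mg/kg into 0.3, and considerably more is plausible here.

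Finally, the spectrum enters a model trained only on clean ethanol/water standards. Scatter correction cannot restore signal from molecules that never adsorbed, and unfamiliar garlic bands could themselves produce a prediction of 0.3, which is near the bottom of the calibration. All three extracts share these biases, so their agreement doesn't reassure me.

I can't conclude that this lot is under 1 mg/kg, because the method is likely to under-read real residues badly. I would hold the decision and measure it by LC-MS/MS. Before using the screen again, I'd spike garlic homogenate at 1 mg/kg and see whether the reading rises accordingly. It will probably need alliinase inactivation before homogenising, sulfur clean-up and calibration in garlic matrix.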